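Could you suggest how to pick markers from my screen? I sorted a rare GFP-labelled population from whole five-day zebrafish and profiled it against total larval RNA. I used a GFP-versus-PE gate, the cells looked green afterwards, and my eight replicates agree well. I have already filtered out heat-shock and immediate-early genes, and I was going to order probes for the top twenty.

Such profiles pool RNA from everything passing the gate, which can include digestive cells that autofluoresce or faintly express GFP. Their plentiful, organ-specific transcripts can lead the ranking despite your checks.

Identify each leading gene's home tissue before ordering. Set aside any pancreatic enzyme block and flag whatever follows it across replicates. Next, see where known markers restricted to your cells fall, and choose probes throughout that range, even past rank one hundred. Reconsider the filtered stress-like genes too. Validate by whole-mount in situ hybridization, since qPCR would remeasure the same mixture.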